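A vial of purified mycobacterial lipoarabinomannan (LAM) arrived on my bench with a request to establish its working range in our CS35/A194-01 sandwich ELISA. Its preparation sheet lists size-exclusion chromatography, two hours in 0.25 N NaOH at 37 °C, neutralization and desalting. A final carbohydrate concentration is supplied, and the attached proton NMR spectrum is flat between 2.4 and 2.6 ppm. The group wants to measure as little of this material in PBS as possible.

Ordinarily I would titrate the stock as supplied, which can sacrifice sensitivity with native LAM because esters probably mask its arabinan termini. This lot has already been through base, though, and its succinate signals are absent. Further deacylation has nothing to offer, so direct titration is right.

I will coat CS35 at 10 µg/mL, block, incubate twofold antigen dilutions for 90 minutes and detect with biotinylated A194-01 at 250 ng/mL and streptavidin-HRP. My detection limit is where the fitted curve reaches the blank mean plus three standard deviations.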